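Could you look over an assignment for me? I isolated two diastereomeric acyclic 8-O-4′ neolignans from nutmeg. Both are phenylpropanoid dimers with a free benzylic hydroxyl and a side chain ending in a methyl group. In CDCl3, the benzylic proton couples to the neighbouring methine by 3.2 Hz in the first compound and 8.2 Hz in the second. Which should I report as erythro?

Most chemists would start with the neolignan coupling rule, and that is the right choice for your samples. It puts erythro at 3–4 Hz and threo at 7–9 Hz, so your first compound is erythro and your second is threo.

The rule does break down for acyclic 8-O-4′ stilbene dimers in DMSO-d6. There, both isomers give a little over 6 Hz, probably through conformational averaging, and carbon shifts have to settle the matter. You measured ordinary neolignans in chloroform, which is the class and solvent the rule was developed for. Your values also sit inside the expected ranges, a full 5 Hz apart.

Before writing up, confirm by COSY that the splitting you measured comes from the adjacent methine, since a slowly exchanging hydroxyl can also split the benzylic signal. Then report each coupling together with the solvent. If the compounds are known, compare them with published CDCl3 data as you normally would. State the result as a relative configuration, because couplings cannot distinguish enantiomers. You do not need a second solvent.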